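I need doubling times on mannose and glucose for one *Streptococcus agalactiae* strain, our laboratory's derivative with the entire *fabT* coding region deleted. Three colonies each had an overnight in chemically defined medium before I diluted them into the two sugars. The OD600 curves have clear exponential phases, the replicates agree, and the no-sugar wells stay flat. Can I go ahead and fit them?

You can fit them as they are. With wild-type cells, an overnight in defined medium can enrich mutants of the fatty acid synthesis repressor FabT, which would call for Todd Hewitt preculture and sequencing of the gene. Your strain already lacks *fabT*, so there is no functional copy for that selection to act against.

Subtract the blanks, fit the straight part of ln OD against time, and divide ln 2 by each slope. Compare the sugars within each colony, and report the mean and spread as properties of the deletion strain.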